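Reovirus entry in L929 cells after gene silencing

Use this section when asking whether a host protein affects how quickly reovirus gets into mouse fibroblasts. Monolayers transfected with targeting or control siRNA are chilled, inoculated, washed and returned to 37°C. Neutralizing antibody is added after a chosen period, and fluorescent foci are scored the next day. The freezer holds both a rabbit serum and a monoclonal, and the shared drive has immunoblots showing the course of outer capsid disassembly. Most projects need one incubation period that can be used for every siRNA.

The time at which half of the bound virus escapes neutralization belongs jointly to the virus, the cells and the antibody treatment. It is a few minutes in some systems and about two hours in others, and it can fall well after genome release even though uptake comes earlier. Disassembly blots therefore set no upper limit on the incubation. Evidence for such lags is narrow, coming from astrovirus, so establish the reovirus timing directly.

1. Select one antibody and record its dilution, duration and temperature. Serum and monoclonal can differ about twofold in apparent timing, with no dependable rule, so every change requires recalibration.
2. Neutralize a set of monolayers while they are still unwarmed. More than a trace of infection means that the antibody is insufficient or entry began early.
3. Using control siRNA cells, add antibody at 5, 10, 20, 40, 60, 120, 180 and 240 minutes, and keep matching wells without it. The wide spread catches both rapid and slow escape.
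4. Compute F, the foci with antibody divided by the foci without. Sample sooner if the first F exceeds 0.5 and later if F is still increasing, because interpolation needs warmed samples on both sides.
5. From the bracketing samples, calculate t = t1 + (0.5 − F1) × (t2 − t1) / (F2 − F1). Working much earlier leaves too few control foci, while working much later lets delayed virus catch up. If no curve can be run, provisionally use a reovirus value from the closest reagent.
6. Stop every siRNA condition identically at t, and give each its own antibody-free wells to allow for differences in cell number and susceptibility. Slowed entry reduces F.
7. Confirm hits by comparing fold delays with an assay that needs no neutralization. Do not subtract half-times between assays, because the difference includes the antibody's effects. For actual uptake times, use a validated chemical or enzymatic stop.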